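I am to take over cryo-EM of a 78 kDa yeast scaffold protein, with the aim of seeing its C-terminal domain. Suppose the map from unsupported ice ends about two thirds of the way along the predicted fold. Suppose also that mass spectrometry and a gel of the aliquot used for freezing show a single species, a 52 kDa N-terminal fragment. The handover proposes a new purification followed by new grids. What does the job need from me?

A short map makes me wonder whether complete particles are buried in the stack. That happens with human kinesin-binding protein in thin unsupported ice, imaged with a phase plate. Most particles look partial, but about a fifth are whole and offer views that are scarce on graphene oxide. There, the remedy is to remove the dominant partial classes, repeat 2D classification with more classes and merge the intact particles from both preparations.

That remedy needs full-length molecules in the drop applied to the grid. My aliquot would contain only a 52 kDa fragment. The missing 26 kDa is a third of the protein, which matches the missing third of the map. Whatever shortened the chain did so before freezing, and the map is a fair picture of the sample. No sorting can recover a domain that was never on the grid, and neither a support film nor a tilted stage can supply it.

So the handover is right, and my steps are ordinary ones.

1. I will sequence the expression construct to confirm that it encodes the whole protein.
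2. I will express a new batch and purify it quickly in the cold, with protease inhibitors as a precaution.
3. I will run a gel at each stage, so that I can see where any shorter species appears. If necessary, I will add a C-terminal affinity tag to select chains that retain that end.
4. I will finish with size-exclusion chromatography and pool only full-length fractions.
5. I will confirm a mass of about 78 kDa in the aliquot that I mean to freeze.
6. I will freeze promptly and inspect a small screening dataset for the domain before booking a long session.

I will archive the old stack as data on the fragment and start the fresh preparation.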